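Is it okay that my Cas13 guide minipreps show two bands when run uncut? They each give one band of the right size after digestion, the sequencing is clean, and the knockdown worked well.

Yes, that's normal, and your preps are fine to use. Uncut plasmid runs according to its shape as well as its size. The faster, usually brighter band is supercoiled DNA, and the slower one is generally nicked circular DNA or a plasmid dimer. Digestion converts all of these into the same linear molecule, which is why you get a single band of the right size. With clean sequencing and good knockdown as well, there's no reason to remake anything.

Don't worry if neither uncut band lines up with the expected size on the ladder. Ordinary ladders are linear DNA, so only the digested sample can be sized against them. The proportions of the two bands can also vary from prep to prep, and a modest upper band makes little practical difference to transfection.

I'd only revisit it if a future prep were mostly upper band and also transfected poorly. In that case, make a fresh prep from a single colony, mix by gentle inversion, and keep the alkaline lysis under five minutes. For now, keep a glycerol stock of each verified clone and carry on with your experiments.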